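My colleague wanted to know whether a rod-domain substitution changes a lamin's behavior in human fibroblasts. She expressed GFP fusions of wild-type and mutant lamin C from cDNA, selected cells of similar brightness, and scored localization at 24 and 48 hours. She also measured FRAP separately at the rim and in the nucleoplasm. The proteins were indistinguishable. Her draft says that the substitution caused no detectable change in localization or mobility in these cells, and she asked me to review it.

A normal rim and normal recovery can mislead when a lamin ends in a CaaX motif. That motif is farnesylated, and the resulting membrane attachment may keep an assembly mutant in place and apparently immobile. For a B-type lamin, I would request wild type and mutant with and without a working motif before accepting a negative result.

Her protein, however, is lamin C. It has no CaaX motif and is never farnesylated, and its cDNA cannot be spliced to produce prelamin A. There is no anchor to remove, so her direct comparison is the right design.

That leaves the ordinary review. She used one cell type, matched expression, allowed time for nuclear accumulation and compared like compartments. She can report each mobile fraction as (plateau − postbleach)/(prebleach − postbleach), with its spread and the number of cells. Endogenous lamins can support a tagged mutant, but her sentence already confines the claim to localization and mobility in these cells. I would approve it as written, with no additional constructs.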